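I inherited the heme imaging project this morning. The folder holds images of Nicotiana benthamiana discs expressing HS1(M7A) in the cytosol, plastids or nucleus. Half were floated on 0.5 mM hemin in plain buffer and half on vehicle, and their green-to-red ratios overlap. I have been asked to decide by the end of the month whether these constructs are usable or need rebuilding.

I should test the constructs with 5-aminolevulinic acid (ALA) and gabaculine before recloning anything. That bath contained no surfactant, and a functional sensor can stay flat under those conditions, cytosol included. Weak uptake is the likely explanation, though it is unproven.

I need age-matched leaves and two dose series. ALA feeds heme synthesis, so I'll use 0, 0.5, 1 and 2 mM in 20 mM Tris, pH 7.4, under foil for 24 hours. Gabaculine restricts synthesis, so other discs get 0, 125, 250 and 500 µM for the same time, and more if needed.

My readout will be summed EGFP over summed mKATE2 per region, relative to that construct's mock. I'll keep constructs whose ratios drop with ALA, climb with gabaculine and start out independent of expression. Cytosol and plastids will decide it, as mitochondria could if I had that construct. Nuclei respond too weakly to count. I'll include ordinary HS1, which is often clearer.

Other groups' results are mixed, so I'll repeat hemin alongside. If only ALA lowers the ratio, delivery is my suspect.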